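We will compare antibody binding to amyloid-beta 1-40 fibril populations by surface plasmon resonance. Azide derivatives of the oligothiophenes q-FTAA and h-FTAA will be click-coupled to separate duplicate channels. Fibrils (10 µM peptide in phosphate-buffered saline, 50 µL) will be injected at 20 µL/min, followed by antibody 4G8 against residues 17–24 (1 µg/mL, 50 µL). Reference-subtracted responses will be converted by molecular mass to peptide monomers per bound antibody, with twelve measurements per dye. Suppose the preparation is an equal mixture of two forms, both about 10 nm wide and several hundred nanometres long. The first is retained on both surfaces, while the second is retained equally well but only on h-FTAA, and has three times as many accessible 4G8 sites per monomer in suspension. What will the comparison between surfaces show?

The expected ratio follows from what each surface captures. If the first form has s accessible sites per monomer, the q-FTAA surface presents s, while the equal mixture on h-FTAA averages 2s. Dividing by captured peptide allows for different loading, and the similar fibril dimensions mean that both forms are delivered and sensed similarly.

One concern is that the dyes could mask residues 17–24 to different extents. However, they are tethered to the chip and touch only part of each fibril's underside, leaving most of its surface free of dye. Cancelling or mimicking a twofold difference would require one dye to block about half the otherwise accessible sites, which is implausible in this geometry. Obstruction by the chip itself should be similar in both channels.

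A second concern is that roughly 7 nM antibody flowing for 150 seconds will probably not saturate the sites. With similar binding kinetics, the same fraction fills on both surfaces and the comparison survives. If binding instead became limited by antibody delivery, the more heavily loaded h-FTAA surface would be undercounted, shrinking or even reversing the difference. That requires a dense layer of rapidly binding sites, which is less likely for an epitope largely buried in the fibril core. An unchanged ratio at lower fibril loading would confirm this.

The h-FTAA surface should therefore show about twice as much antibody per captured peptide, or roughly half as many monomers per bound antibody as q-FTAA. The difference is twofold because h-FTAA averages both forms, and the values are relative measures of accessibility, not saturation stoichiometries.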